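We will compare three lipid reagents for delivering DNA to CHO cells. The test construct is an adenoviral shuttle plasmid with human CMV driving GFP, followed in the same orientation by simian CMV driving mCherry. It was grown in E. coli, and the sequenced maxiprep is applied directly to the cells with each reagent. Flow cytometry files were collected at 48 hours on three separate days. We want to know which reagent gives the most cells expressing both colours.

We will gate live single cells, set compensation and thresholds with single-colour and mock controls, and compare double-positive percentages across reagents, treating day as a block. Human and simian CMV can recombine and delete the gene between them while an adenoviral vector is being grown, which would call for an unrelated promoter such as EF1α. Here the cells receive sequenced plasmid and no virus is grown, so that concern does not arise. We will keep the construct and report the differences between reagents with confidence intervals, alongside viability.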